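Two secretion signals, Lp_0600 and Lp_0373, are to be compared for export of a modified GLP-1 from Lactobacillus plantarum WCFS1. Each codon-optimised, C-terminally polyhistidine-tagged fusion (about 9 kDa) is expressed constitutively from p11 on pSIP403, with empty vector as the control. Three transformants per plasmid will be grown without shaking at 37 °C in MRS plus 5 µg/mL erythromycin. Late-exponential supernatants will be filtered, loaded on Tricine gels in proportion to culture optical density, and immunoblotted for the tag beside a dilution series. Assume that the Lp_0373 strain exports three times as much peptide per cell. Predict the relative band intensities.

The Lp_0373 lanes should show a band about three times as intense as the Lp_0600 lanes, and the empty-vector lanes should have no corresponding band.

Both exported peptides carry the same C-terminal tag, which remains after the signal peptide is removed, so they should transfer and bind antibody similarly. Filtering removes the cells, and loading according to optical density makes each lane represent the supernatant from about the same amount of bacteria. Band intensity therefore follows export per cell.

One might wonder whether constant secretion of a foreign peptide damages or deforms the cells, changing their light scattering or letting unexported peptide leak out. To upset a threefold difference, this would have to be severe and largely confined to one strain. Here both strains have the same host, backbone, promoter and antibiotic selection, and both export a small peptide through a sturdy Gram-positive envelope, so most of the burden is shared. Optical density also mainly tracks biomass, and modest changes in cell shape or surface would shift it by far less than threefold. Harvesting in late exponential phase keeps lysis low as well. There is no reason to adjust the prediction.

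The dilution series identifies the range in which signal is proportional to peptide. Within that range, densitometry averaged over the three transformants should give an Lp_0373 to Lp_0600 ratio near 3:1, so that a threefold dilution of the stronger sample roughly matches the weaker one.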